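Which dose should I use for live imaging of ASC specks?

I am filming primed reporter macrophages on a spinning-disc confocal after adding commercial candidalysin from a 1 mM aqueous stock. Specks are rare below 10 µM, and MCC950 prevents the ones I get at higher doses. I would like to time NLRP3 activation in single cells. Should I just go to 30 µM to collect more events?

Dissolve fresh powder directly in neat DMSO at 1 mM, then titrate around 1 µM and below with matched vehicle controls. Water can leave candidalysin largely as microparticles, which understates its activity. Engulfed particles can also trigger NLRP3, so a higher dose might just give you more particle-induced specks.

Inspect both preparations at 200× and repeat MCC950 on each before timing anything. If inhibitor-sensitive specks occur only with the particulate preparation, suspect an artefact. Reports from different groups conflict, so let that comparison decide for your reporter line.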